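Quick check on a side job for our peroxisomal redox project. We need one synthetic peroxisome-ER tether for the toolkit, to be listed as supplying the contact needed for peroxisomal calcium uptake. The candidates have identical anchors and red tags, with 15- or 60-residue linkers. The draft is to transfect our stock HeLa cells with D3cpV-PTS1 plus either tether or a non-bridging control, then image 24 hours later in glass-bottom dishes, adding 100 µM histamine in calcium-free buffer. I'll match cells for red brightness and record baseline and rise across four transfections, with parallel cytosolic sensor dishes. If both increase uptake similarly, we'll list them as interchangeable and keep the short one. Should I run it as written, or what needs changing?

The imaging controls are largely adequate. Calcium-free buffer makes internal stores the source, parallel cytosolic dishes would expose altered release, and matching red brightness reasonably controls expression with identical tags. Any red-tag interference with FRET should be shared by the non-bridging control. Recording baselines helps reveal preloading, and four transfections can establish a substantial effect, although similar peaks near the sensor's ceiling would say little.

The weakness is the pool of contacts already present. Stock HeLa cells retain ACBD5-VAP tethering, and a large share of their peroxisomes, probably most, already touch the ER. A synthetic tether therefore adds to a working interface. It could increase uptake by enlarging or stabilising native contacts while being unable to form a functional one itself. With limited room for improvement, two unequal constructs could also reach the same ceiling. The proposed listing claims that the tether supplies the contact, which this design never requires it to do.

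That distinction matters for these linkers. Fifteen residues span at most about 5 nm, whereas sixty can reach about 20 nm, though a flexible chain is usually much shorter. The IP3 receptor projects roughly 10 nm or more from the ER. Depending on what the anchors and tag add, the short tether risks excluding the release channel. Neighbouring native contacts could accommodate the receptor and conceal that defect, so you could keep the wrong construct on a perfectly reproducible result.

Run the comparison as a rescue in ACBD5-knockout HeLa cells, with parental cells as the reference, confirming that uptake falls with the non-bridging control. List the tethers as interchangeable and keep the short one only if both restore uptake similarly. I am confident stock cells alone cannot support the listing; failure of the short linker remains an unproven risk.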